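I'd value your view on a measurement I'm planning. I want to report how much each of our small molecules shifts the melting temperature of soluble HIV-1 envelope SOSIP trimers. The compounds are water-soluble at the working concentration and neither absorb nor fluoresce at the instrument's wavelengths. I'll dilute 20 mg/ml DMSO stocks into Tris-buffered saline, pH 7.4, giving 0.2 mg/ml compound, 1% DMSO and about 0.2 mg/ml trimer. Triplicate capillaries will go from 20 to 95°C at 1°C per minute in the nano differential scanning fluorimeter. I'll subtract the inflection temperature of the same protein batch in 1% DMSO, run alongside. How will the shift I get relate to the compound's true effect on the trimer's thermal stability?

From the moment of mixing, a trimer sits in 1% DMSO whether or not compound is present. That much solvent may move its melting temperature slightly, but the hundredfold stock dilution gives exactly the DMSO content of the reference, so the effect subtracts out. To mislead, DMSO would have to alter compound binding substantially, which is unlikely at 1%.

The trimer is at roughly 1 µM, while a compound of 300–500 Da is at roughly 400–700 µM. Binding therefore barely depletes the free compound, and ordinary small-molecule binding should equilibrate during loading and the 40 to 50 minutes before a typical SOSIP transition. The compound remains dissolved and contributes no optical signal, so the fluorescence change reports the protein.

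As the capillary warms, the Tris buffer becomes more acidic, reaching roughly pH 6.3 near 65–70°C. The reference trimer experiences the same drift, and a shift of a few degrees adds only about 0.1 pH unit between the two transitions. This would matter chiefly if binding depended strongly on a group titrating in that range, and nothing given suggests that it does. The trimer then unfolds largely irreversibly, so its inflection temperature depends on the heating rate. Both samples share that rate, making the comparison fair, although the temperatures are apparent values.

The measured shift should therefore be a faithful estimate of the compound's effect on thermal stability under these conditions, in both direction and size, typically to within a few tenths of a degree for a clean transition. It can be reported as an apparent ΔTm at 0.2 mg/ml compound in Tris-buffered saline with 1% DMSO at 1°C per minute. Molar concentrations should be given too, and the shift should not be read directly as an affinity or as a stabilisation energy at 37°C.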